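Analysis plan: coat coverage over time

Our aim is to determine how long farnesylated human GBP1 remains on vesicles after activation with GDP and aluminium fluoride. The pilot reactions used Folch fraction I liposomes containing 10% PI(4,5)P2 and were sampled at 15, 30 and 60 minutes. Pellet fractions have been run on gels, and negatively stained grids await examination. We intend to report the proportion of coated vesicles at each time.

We will repeat the series using brain polar lipid extract, with Folch plus 25% cholesterol as an alternative. The pilot lipids, although strongly anionic, should leave most GBP1 in free discs and stacks, and neither PI(4,5)P2 nor phosphatidylserine restores binding. Because those polymers also sediment, pellets will not count as evidence. Vesicles will score as coated only if they carry a fringe near 28 nm thick and activation raises protein-to-membrane FRET. Particles matching a liposome-free control will be tallied separately. Since laboratories' findings conflict, we will first verify this preference with our own extracts.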